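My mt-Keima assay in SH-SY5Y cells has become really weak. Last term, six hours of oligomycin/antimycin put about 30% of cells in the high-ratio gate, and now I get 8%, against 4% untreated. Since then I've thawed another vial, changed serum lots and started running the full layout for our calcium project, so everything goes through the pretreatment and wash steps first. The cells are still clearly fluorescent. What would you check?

My first suspect is the new pretreatment and wash routine. Run your old protocol beside the full layout, using the same cells and serum, and include a vehicle-only pretreatment. If the old protocol works, add the steps back individually.

- The pretreatment may be blocking the response. If it includes BAPTA-AM, that stays trapped after washing and can inhibit general autophagy even at the usual 10 µM, so use chelator-free positive controls. For the calcium project, try 2.5 and 5 µM too, and choose a dose at which the LC3-II rise with bafilomycin stays close to vehicle in your cells. Bafilomycin or ammonium chloride in the pretreatment would suppress the acidic Keima signal directly.
- Washing may remove loosely attached responders or shorten drug exposure. Use warm, gentle washes, collect floating cells, and keep oligomycin/antimycin present for all six hours.
- The drugs may have deteriorated. Check for TMRM loss within an hour, and try fresh stocks or 10 µM CCCP.
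- The new vial or serum may give a weaker response, since these cells rely on modest endogenous Parkin. If depolarisation works, compare Parkin and phospho-ubiquitin with an earlier vial, and test the old serum if any remains.

Bright fluorescence only confirms expression, so also check the 405 and 561 nm settings against last term's files. Run cells live and promptly, setting the gate with a 100 nM bafilomycin control. If the old protocol also fails with fresh drugs, return to your earliest frozen stock and let it recover for two or three passages.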